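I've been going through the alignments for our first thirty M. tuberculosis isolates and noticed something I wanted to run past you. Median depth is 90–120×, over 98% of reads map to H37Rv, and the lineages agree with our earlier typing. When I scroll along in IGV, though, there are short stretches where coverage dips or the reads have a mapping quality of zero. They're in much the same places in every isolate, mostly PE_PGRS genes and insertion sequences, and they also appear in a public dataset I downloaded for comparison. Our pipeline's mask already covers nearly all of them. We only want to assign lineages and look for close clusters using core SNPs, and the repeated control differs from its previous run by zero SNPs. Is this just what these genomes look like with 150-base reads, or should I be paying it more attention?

Yes, this is just what M. tuberculosis looks like with 150-base reads, and your data sound well suited to the job.

Mapping quality falls to zero when a read fits several places equally well, as happens with IS6110 copies and similar PE/PPE genes. PE_PGRS genes are also extremely GC-rich, so they amplify and sequence less well. Seeing the same pattern in public data, with concordant lineages and a zero-SNP control, is good reassurance.

I'd carry on, with a little routine housekeeping:

- Check whether the few unmasked stretches contribute any SNPs to your core alignment. Your mapping quality and depth filters probably exclude them already, but add them to the mask if they do.
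- Make sure uncertain positions are recorded as missing rather than as the reference base.
- Keep the same mask and filters across batches, and record the version, so distances stay comparable.

If a close pair ever hinges on several SNPs bunched together beside a masked region, look at those in IGV, since they are often mapping artefacts. A clean gap confined to related isolates is usually a real deletion.

More depth won't resolve the repeats, and long reads would only be worthwhile if you wanted to study those genes or insertion sites themselves. You can go ahead with the clustering.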